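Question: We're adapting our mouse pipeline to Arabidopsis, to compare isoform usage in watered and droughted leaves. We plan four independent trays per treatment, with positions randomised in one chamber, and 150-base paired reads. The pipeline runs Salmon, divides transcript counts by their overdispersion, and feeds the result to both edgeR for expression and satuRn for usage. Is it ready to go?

Best answer: Chamber gradients would be the standard objection, but you have randomised the trays.

My concern is that one adjusted dataset feeds two different models. What corrects the variance for one can distort what the other estimates. In simulated mouse data, division can worsen satuRn's rankings, probably because isoforms receive different divisors, which shifts their shares and the gene total. Plant isoforms share reads too, so I suspect that false drought responses could rise up your list. With four replicates, satuRn may also miss most real ones.

Send satuRn raw estimates, and reserve division for edgeR, limma and DEXSeq; DRIMSeq gains little. Make diffSplice in edgeR 4.6 or later your main usage test, after glmQLFit on divided counts, as it should be much more powerful while controlling false discoveries. Other labs' results are mixed, and plants are an extrapolation. Check by simulating known switches with your annotation and sample size, and counting each route's true and false calls.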